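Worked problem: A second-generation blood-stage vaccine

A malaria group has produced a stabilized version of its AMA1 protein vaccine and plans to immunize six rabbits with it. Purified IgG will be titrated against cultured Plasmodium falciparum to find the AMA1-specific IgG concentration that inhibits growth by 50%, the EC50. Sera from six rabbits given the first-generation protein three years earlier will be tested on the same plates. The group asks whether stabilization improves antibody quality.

The two sets of rabbits were immunized three years apart, so vaccine and cohort change together. Even after normalization to specific IgG, an unchanged regimen can give EC50s two- to threefold apart in different cohorts. Shared plates control only the measurement. Evidence for such shifts is sparse and their cause is unknown, but matching breed and schedule has not been shown to prevent them.

The group should randomize one delivery of rabbits among the stabilized protein, the first-generation protein on its original regimen, and negative controls. All should be immunized at one facility during one period, with equal intervals between final dose and bleed. After fitting one EC50 per rabbit, the group should report the ratio of geometric means for the concurrent vaccine groups, with its confidence interval.

The old sera stay in the assay as a separate group. Failure to reproduce their earlier values suggests drift or storage damage. If they reproduce those values but differ from the fresh first-generation group, a cohort or vaccine-lot effect is likely.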